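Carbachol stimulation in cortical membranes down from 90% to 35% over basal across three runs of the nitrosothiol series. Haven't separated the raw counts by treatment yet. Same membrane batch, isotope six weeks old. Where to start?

Start by splitting the raw counts into nonspecific, basal and carbachol for each treatment, looking at vehicle first.

If vehicle still gives about 90%, the drop is treatment-related. Nitrosothiols can alter muscarinic signalling, so check donor dose and freshness. Aged S-nitrosocysteine can itself suppress receptor responses in brain sections, probably through breakdown products. Membranes may differ, so compare any reused stock with fresh donor and pH-matched vehicle.

If vehicle has fallen too, my first suspect is degraded isotope, especially with falling specific counts or a growing nonspecific share. Six weeks leaves about 72% of the sulfur-35, but decay alone shouldn't change percent stimulation after background subtraction. Rising basal points instead to GDP or NaCl. Steady basal with a smaller response suggests old carbachol or refrozen membranes.

Then run one donor-free plate with fresh GDP, fresh carbachol and an unthawed membrane aliquot, comparing old and new isotope. Store the new lot in single-use aliquots at −80°C.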